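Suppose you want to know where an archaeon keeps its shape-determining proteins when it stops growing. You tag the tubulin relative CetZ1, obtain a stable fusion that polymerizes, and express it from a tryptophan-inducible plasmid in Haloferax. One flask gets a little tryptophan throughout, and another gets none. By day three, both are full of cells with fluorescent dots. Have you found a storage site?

Most people would count dotted cells and trust the induced pattern, but counting lumps different structures together. Stationary leakage can dot just as many cells, each with several small specks. Even mild continuous induction tends to give one body, roughly tenfold brighter. So measure dot number, size and brightness at identical, unsaturated settings, then follow regrowth for 18 hours. Expect the specks to disappear in about 12. A lingering bright body is probably an aggregate, and calls for less induction. These expectations rest on one fusion, so let regrowth test them for CetZ1.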